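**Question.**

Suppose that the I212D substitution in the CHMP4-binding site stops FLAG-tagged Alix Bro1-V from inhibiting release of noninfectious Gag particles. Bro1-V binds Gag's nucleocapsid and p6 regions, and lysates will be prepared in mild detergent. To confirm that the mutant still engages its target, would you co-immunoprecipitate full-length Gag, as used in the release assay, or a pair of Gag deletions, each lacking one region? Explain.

**Model answer.** The first option gives one readout for two interactions. Whenever either of two mechanisms can produce a result, the failure of one may leave no trace. A swimming bacterium can still flee acid after losing an acid receptor, because another covers for it, and only deleting both exposes their roles.

Here the p6 contact can cover for the nucleocapsid contact. A healthy full-length band would make the mutation seem cleaner than it is, and CHMP4 would receive all the credit for inhibition.

I would choose the deletions, testing wild-type and mutant Bro1-V against each, with full-length Gag alongside. For this particular fragment, I212D leaves full-length binding intact but eliminates detectable binding to Gag lacking p6. The contact that survives is one that inhibition does not need. Relief of inhibition could therefore reflect lost nucleocapsid binding, and cannot be assigned to CHMP4 alone.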